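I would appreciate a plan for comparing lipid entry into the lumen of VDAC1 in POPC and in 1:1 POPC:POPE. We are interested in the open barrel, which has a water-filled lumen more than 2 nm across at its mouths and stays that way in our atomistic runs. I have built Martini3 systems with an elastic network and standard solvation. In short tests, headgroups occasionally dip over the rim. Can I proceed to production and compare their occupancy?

Yes, use the systems you have built. Extra runs with water excluded matter when a pore dries atomistically but remains wet in Martini3, because the membranes may then be compared in the wrong state. Your open barrel stays filled with water, so normal solvation already represents the state you care about.

Keep the network and run settings the same for both membranes. Prepare several independent builds of each and collect tens of microseconds per composition. Define one counting volume that fits the lumen and moves with the barrel, taking care that it leaves out lipids packed against the outer wall.

Record water, headgroup beads, tail beads and the number of different lipids inside. Each water bead stands for about four molecules, which allows a routine check against your atomistic runs. Then report the difference in mean occupancy, with uncertainty calculated across builds. Describe headgroups at the rim as brief excursions, since a few of them in a wide, wet lumen do not show that it is blocked.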